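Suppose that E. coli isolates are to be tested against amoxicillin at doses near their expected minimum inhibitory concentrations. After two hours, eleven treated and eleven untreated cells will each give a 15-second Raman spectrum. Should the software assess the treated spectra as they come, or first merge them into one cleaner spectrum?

Merging assumes that the measurements are copies of one response. If they differ, a strong change gets blended with absent or contrary ones. In a rubber hand illusion with the real hand visible, a wrong-sided dummy weakens ownership but seems to spare the feeling of doubled touch, so averaging those ratings obscures the effect.

At these doses, susceptible cells shift in opposite directions along one nucleic-acid and protein signature, while others stay unchanged. Their mean resembles the control and suggests resistance.

Keep the spectra separate, and subtract the same-strain, same-day control mean from each. Because a linear boundary cannot isolate both tails, use a radial-kernel support vector machine, trained on susceptible cells with and without inhibitory doses. Classify all eleven treated cells, and record an effect when at least six vote for it.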